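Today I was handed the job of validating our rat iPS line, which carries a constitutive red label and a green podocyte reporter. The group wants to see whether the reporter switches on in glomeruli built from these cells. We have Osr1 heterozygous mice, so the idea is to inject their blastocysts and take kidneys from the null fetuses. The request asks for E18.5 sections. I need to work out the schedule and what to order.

Normally I would wait for glomeruli to mature in the fetus, but here that would probably leave me no rescued kidneys to section. Rat cells need to reach around 30–40% in the tail to rescue, and mouse embryos with that load apparently die by about E14.5. Even that day leaves no margin.

So I will dissect at E13.5, eleven days after transfer into E2.5 recipients, and let the tissue mature in a dish. I need filters and DMEM with 10% serum for five to seven days of culture, plus WT1 antibody to compare with the green signal.

I also need cytometer time. For each embryo I will note viability, host genotype, kidney count and the percentage of red tail cells, then plot count against percentage by genotype. The threshold is thinly supported and our line may differ, so I will bracket it using the lowest null with kidneys and the highest without.

If all my nulls are weakly chimeric and lack kidneys, I will have learned nothing about the reporter and must inject again.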